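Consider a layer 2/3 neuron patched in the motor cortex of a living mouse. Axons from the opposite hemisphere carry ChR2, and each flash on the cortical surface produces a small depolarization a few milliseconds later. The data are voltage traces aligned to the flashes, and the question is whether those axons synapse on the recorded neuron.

A relayed response requires an intermediate neuron to spike. A direct response requires only terminal release, which about 20 mW of light can drive without spikes in vivo, presumably through opsin depolarization. Therefore, apply 1 mM topical tetrodotoxin, verify spike block, and read surviving responses as direct. The 4-aminopyridine used in slices is unnecessary because release persists. Relaying also takes time, so survivors should have had earlier pre-drug onsets. Locate that boundary, near 5 ms, using about 15 cells. If it is clear, it classifies subsequent cells without drugs under matching light.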